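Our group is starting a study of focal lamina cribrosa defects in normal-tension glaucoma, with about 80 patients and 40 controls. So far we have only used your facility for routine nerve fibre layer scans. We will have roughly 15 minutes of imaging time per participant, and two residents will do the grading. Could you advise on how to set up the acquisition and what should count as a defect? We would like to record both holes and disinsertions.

I would use a dense enhanced depth imaging raster plus radial scans, in one dilated study eye. On a Spectralis, start with 15 by 10 degrees, 97 sections about 30 µm apart and 20 averaged frames, enlarging it for big discs. Add 24 radial lines, which show the insertion better, and your usual nerve fibre scan. This should fit 15 minutes if you dilate beforehand. Swept-source OCT, if available, is faster and suits poor fixators.

Define a hole as a discontinuity of the anterior laminar surface with lamina on both sides, and a disinsertion as loss of continuity or posterior displacement where the lamina meets the canal wall. A common threshold is at least 100 µm wide and 30 µm deep, on two adjacent raster sections. I would also require confirmation on radial or en face views, and reject anything following a vessel shadow. Record type, size and clock hour, scoring obscured sectors as ungradable.

Count holes and disinsertions separately, because scleral birefringence occasionally creates a dark marginal band that passes these checks. If possible, rescan apparent disinsertions with polarisation-independent OCT (swept-source isn't necessarily), where the artefact fills in. Otherwise, report them as suspected, name the device, and check that your conclusions survive reclassifying some.

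Train the residents on about 20 non-study eyes, then have them grade independently, masked to diagnosis and fields. Report kappa and have a senior reader settle disagreements.

Match controls for age and axial length, because myopia also produces defects, and enter corneal curvature for correct scaling. Pilot five people first, including a high myope, to check timing and peripheral visibility.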